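It looks as though a drug has given cancer cells a new ability when its survivors form colonies in agar and untreated cells don't. But if both spent days in reduced serum, the controls may merely have lost that ability. For unknown reasons, the suppression can outlast the return to full serum.

Likewise, a mouse protein induced by vitamin A can seem partly independent of its receptor, because it remains weeks after the receptor is deleted. Ordinary chow had already induced it, and old protein possibly persists. Each misreading overlooks a baseline set by earlier nourishment.

**Exercise**

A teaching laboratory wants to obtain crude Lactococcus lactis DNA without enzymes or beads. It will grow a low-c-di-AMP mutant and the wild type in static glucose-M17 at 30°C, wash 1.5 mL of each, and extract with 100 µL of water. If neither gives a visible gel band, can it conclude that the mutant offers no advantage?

**Solution**

Once again, feeding precedes the test and may leave a lasting state. The broth corresponds to the serum or chow, and stability in water to the baseline mistaken for a fixed property. A useful strain could be discarded on a result that applies only to one medium.

The mutant's lysis depends on its last culture. Glucose-M17 can suppress it, as can heart infusion or NaCl, while unsalted glucose-yeast extract broth exposes it. Unlike the mice, which need a different diet throughout rearing, the bacteria can keep their usual stocks and starters. Subculture both 1:100 into the unsalted broth, grow to an OD600 near 0.5, and extract again. Add 0.2 M NaCl to one extra mutant culture as a rescue control, and judge the yield from the unsalted pair.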